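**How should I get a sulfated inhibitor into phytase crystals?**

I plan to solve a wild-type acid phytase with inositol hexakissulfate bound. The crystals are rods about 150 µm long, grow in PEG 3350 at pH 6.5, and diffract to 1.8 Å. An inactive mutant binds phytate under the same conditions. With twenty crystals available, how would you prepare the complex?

**Best answer**

Notice that your conditions were selected for one job, and your evidence of binding concerns a different molecule. Candidates have their own working ranges, so a setting that displays one well can conceal another.

Neuroscientists meet this when seeking a doughnut-shaped pattern in the activity of navigation cells. Keeping the busiest moments reveals it in recordings but obscures it in simple simulations, probably because those moments are mostly noise there.

Your shared setting is pH 6.5. Phytate binds, but its sulfated mimic will probably give no density, tempting you to blame crystal packing. This particular inhibitor can lose roughly a hundredfold in potency just between pH 3.0 and 5.5. A need for protonated carboxylates nearby is one plausible explanation.

Let inhibition data choose the soak. Measure IC50 at several pH values from 6.5 to 3.0, holding substrate constant. Grow crystals as usual, then transfer them to the most inhibitory pH they survive, with concentrated buffer and ligand near its solubility limit. Try 10–25 minutes in fresh 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor. For cryoprotection, raise PEG to 22% and glycerol to 30%, changing nothing else.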